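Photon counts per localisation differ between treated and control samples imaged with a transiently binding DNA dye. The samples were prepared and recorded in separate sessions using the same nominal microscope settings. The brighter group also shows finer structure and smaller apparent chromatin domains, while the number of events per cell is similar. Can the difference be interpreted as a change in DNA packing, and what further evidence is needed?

Not on this evidence. Brighter events are localised more precisely, which by itself produces finer structure and smaller apparent domains. Treatment is also confounded with session, and identical nominal settings do not guarantee identical illumination, focus or buffer. Packing could affect dye brightness, but a session difference is the likelier explanation, and similar event counts do not distinguish them.

First compare background, event duration and measured precision, for example by nearest-neighbour analysis. Check the buffer recipes too, since some Hoechst-rhodamine probes are brighter in Tris with cysteamine than in PBS, at least in fixed bacteria. Then degrade the brighter data to match the dimmer, ideally by adding appropriate noise to the raw movies and refitting, or more simply by adding positional jitter. Match localisation numbers and repeat the domain analysis. If the difference disappears, these data provide no evidence for altered packing. A common photon threshold is insufficient, because it selects different subsets of each group.

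The decisive experiment is to prepare both groups together and image them in alternating order with one batch of dye and buffer, in at least three independent replicates. Measure laser power, include reference beads, and treat the preparation as the statistical unit. A brightness difference that persists would suggest a changed dye environment, though not necessarily compaction.

A packing claim becomes convincing if the structural difference survives precision matching and appears with an independent method, such as histone labelling, FISH distances or electron microscopy. Hyperosmotic treatment provides a useful positive control for compaction.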